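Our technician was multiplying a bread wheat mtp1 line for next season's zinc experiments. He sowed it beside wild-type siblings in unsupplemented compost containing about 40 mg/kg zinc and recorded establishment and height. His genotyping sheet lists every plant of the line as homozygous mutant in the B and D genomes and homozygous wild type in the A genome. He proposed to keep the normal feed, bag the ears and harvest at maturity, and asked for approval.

The thing to check with such a line is whether any working MTP1 remains. When all copies are lost, the stem nodes stop holding back surplus zinc, and ordinary compost can make wheat both male- and female-sterile. Those plants need their roots washed as seedlings and a move to sand and perlite with 0.005 µM zinc in the feed.

His plants have two functional A-genome alleles, and even one functional allele is enough for fertility in compost. The cause of that sterility is absent, so transplanting them and mixing a special solution would add work for no benefit.

I approved the plan as written. He should keep the compost and the usual feed, bag the ears before flowering, and harvest each plant separately when ripe. After drying and threshing, he can count the grain and label each packet with its parent's genotype. Because the line is homozygous at all three loci, its selfed seed will keep that genotype and can go straight into next season's experiments.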